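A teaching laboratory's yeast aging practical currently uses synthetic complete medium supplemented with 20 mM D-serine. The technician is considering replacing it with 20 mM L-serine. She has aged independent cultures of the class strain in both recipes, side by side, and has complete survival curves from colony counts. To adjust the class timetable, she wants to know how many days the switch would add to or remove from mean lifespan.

The right calculation follows from what changes between the recipes. Let B be lifespan without either supplement, and let g(L) and g(D) be the gains they produce at 20 mM. Then

new − current = [B + g(L)] − [B + g(D)] = g(L) − g(D).

Trouble arises when someone treats D-serine as equivalent to no treatment and calls this difference the entire L-serine benefit. At this concentration g(D) can be positive, so that claim would need unsupplemented cultures.

Here, D-serine is the recipe already in use. Whatever protection it gives will be given up in the switch and belongs in the subtraction. B cancels, and the ordinary two-group comparison answers the technician's question exactly.

She should obtain one mean lifespan per culture and subtract the current recipe's average from the new recipe's average. With sample standard deviations s₁ and s₂ and culture numbers n₁ and n₂, the standard error is √(s₁²/n₁ + s₂²/n₂). Multiplying this by the Welch t critical value gives the confidence margin. She can shift the timetable by the estimated difference, allowing for that margin.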